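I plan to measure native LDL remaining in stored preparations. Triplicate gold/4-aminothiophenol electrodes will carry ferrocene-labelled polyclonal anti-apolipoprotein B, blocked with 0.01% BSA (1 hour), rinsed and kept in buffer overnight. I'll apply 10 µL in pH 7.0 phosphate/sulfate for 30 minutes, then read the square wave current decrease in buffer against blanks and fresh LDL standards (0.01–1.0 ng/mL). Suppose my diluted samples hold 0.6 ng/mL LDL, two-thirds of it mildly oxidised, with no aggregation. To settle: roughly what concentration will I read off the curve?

Let's put the sample on the board: 0.2 ng/mL native LDL and 0.4 ng/mL mildly oxidised LDL. To read 0.2, we need the electrode to ignore the oxidised particles. Our current falls when captured particles hinder electron transfer and ion access around the ferrocene, so any discrimination has to come mainly from the antibody.

Now suppose our blanks are flat, our standards give a good curve and our triplicates agree, yet the answer is wrong. What have we never tested? None of those checks shows whether oxidised LDL binds. Each mildly oxidised particle still carries apolipoprotein B-100, a very large protein, and a polyclonal antibody recognises many sites along it. Mild oxidation mostly affects the lipids and modifies some lysines, leaving most of those sites intact. We would need nearly all recognition to disappear to get close to 0.2, which is unlikely.

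Could the oxidised particles bind but give a different signal? They are somewhat more negatively charged and may bind a little more weakly, so the response need not be identical. However, without aggregation they have about the same size and diffusion rate as native LDL. Even if each counted only half as much, we would read 0.4 ng/mL, twice the native concentration, and we should expect them to count for more than half.

So we will probably read roughly 0.5 to 0.6 ng/mL, close to total LDL and about three times the native amount. The stored preparation would look almost intact despite being mostly oxidised. We can confirm this by running fresh and deliberately mildly oxidised LDL at matched concentrations. To measure what remains native, we should separate the forms first, for example by anion exchange, or pair this sensor with an oxidation-specific assay calibrated against similarly oxidised material.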